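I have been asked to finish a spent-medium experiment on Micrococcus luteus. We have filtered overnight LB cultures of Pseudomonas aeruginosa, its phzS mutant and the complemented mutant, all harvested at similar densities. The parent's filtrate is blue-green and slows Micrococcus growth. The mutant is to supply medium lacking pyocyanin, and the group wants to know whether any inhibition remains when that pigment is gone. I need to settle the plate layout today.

I will run the mutant filtrate I already have beside the other two, in matched twofold dilutions with the same inoculum and aeration.

I did pause over the source. A phzS mutant can mislead when it is meant to supply 5-methylphenazine-1-carboxylic acid (5MPCA), because that intermediate may not accumulate in overnight supernatant. Laboratories have had mixed results, so anyone relying on it should check by LC-MS. For that job, I would grow E. coli expressing phzA-G, phzM and a late-frameshifted phzS at 30 °C under selection, then add 5 mM dithiothreitol to the filtrate.

My mutant only has to lack pyocyanin, however. Losing PhzS achieves that whatever becomes of the intermediate, so I need neither a new producer nor a reductant.

I will confirm the pigment's absence, include uninoculated blanks and a control for nutrient depletion, and follow optical density. If inhibition persists beyond what depletion explains, the filtrate can inhibit without pyocyanin. I will report that without assigning the remaining activity to a particular compound.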